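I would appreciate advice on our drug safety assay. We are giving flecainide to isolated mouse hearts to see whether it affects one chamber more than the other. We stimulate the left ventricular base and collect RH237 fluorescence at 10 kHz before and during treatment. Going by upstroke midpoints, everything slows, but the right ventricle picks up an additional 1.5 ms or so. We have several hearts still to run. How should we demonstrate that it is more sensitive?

First find out whether the extra delay belongs to the right ventricle at all. With left-sided stimulation, its optical upstroke often has a quick component and a slower tail, probably contributed by the septum. The tail adds height and can move the midpoint about 2 ms later. A drug that changes the relative timing of wall and septum could change this bias, so subtracting the baseline is insufficient.

Overlay lightly filtered baseline and treatment traces, and map where tails appear or grow. Next, calculate a Savitzky–Golay derivative at every site, with the smallest window that gives a steady peak on the quick component. Use those peak times to recalculate each chamber's drug response, and present them alongside the midpoint results. This only removes about half the error, so a leftover millisecond does not establish sensitivity.

In the remaining hearts, place unipolar electrodes on both ventricles and time the steepest negative slope under each condition. The bias is not well characterized, particularly under drugs, so base your claim on those electrical times.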